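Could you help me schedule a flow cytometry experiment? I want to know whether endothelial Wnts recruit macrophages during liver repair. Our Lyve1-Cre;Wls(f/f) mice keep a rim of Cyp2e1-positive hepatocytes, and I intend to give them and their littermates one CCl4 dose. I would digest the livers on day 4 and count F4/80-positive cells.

A low count could be misread as failed recruitment when there was no necrosis to attract macrophages. Deleting endothelial Wls beforehand can prevent detectable injury, even with that Cyp2e1 rim. Other zonation mutants are partly protected or fully susceptible, so measure damage in every genotype you use.

Switch to Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls. Inject CCl4, then give tamoxifen on three consecutive days, including groups without CCl4. Bleed on day 2 for ALT/AST and fix one lobe at harvest. Interpret your counts as repair differences only if initial injury was comparable.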